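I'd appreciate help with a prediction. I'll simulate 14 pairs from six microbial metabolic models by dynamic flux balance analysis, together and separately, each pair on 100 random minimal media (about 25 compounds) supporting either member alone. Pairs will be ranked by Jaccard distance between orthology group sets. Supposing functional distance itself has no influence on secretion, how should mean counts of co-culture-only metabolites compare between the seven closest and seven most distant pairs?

A simulated cell never senses its Jaccard distance from its partner. At each step it sees only available nutrients, which it consumes to grow while releasing by-products. In co-culture, its partner depletes some compounds and supplies others, sometimes prompting a new secretion. If distance has no influence on this, a difference between groups requires something else that tracks the ranking.

Medium composition is one candidate, since each pair receives its own media. However, each medium serves for both the co-culture and its monoculture controls, so a product caused by the medium alone is subtracted. Media can still alter opportunities for interaction, but all are of similar size and selected by the same rule. Averaging 100 reduces random variation in a pair's mean to about a tenth of that between individual media. A remaining bias would require the growth criterion to consistently give distant pairs compounds that favour, or suppress, new secretion. That is possible, but nothing given suggests a large effect or its direction.

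Species identity is the other candidate. Each model appears in four or five pairs, so one functionally unusual organism could supply five of the seven distant pairs. If it added one extra product to every partnership, it would shift the group difference by about 0.7 metabolites. This could be appreciable when counts are low, but an unusual model could be either a prolific or a poor secretor. It widens the plausible scatter without establishing which group should be higher.

The prediction is therefore roughly equal mean counts in the closest and most distant groups, with no expected direction. Any observed gap should be judged against permutations of the six species labels, because the 1,400 pair–medium combinations are not independent tests of distance.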